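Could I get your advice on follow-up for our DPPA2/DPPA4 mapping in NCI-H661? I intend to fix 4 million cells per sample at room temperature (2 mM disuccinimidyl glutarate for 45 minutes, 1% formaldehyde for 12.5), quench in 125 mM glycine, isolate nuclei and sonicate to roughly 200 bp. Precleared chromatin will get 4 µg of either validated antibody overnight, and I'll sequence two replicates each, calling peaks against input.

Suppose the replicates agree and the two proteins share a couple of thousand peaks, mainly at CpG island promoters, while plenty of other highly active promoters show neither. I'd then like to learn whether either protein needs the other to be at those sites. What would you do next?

Let's start with what ChIP grew up on: abundant, well-bound proteins such as histones and polymerase, for which capture reasonably reflects occupancy. Could our long double fixation instead be trapping passing visitors? To explain two thousand shared peaks, indiscriminate trapping should also light up other highly active promoters, yet many are empty. DPPA2 and DPPA4 are also known chromatin-binding partners, so we can reasonably accept the map without claiming that both touch DNA.

The usual next step, removing one factor and mapping the other, assumes that the remaining protein is stable alone. Ours form a heterodimer, and losing one can lower the other's abundance. A severalfold drop could erase peaks without any change in targeting, so we need to measure protein alongside binding.

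We should therefore deplete each in turn and ChIP both, keeping the present fixation. Endogenous degron tags would let us sample within hours, while two independent siRNAs per gene are a practical first pass. We'll blot whole-cell and chromatin fractions over time, choosing the earliest point when the target is gone but its partner remains. We'll add spike-in chromatin, since all peaks could fall together, and pilot by qPCR at shared and empty promoters.

If the partner persists but leaves those sites, its binding is dependent, and the reciprocal experiment tells us whether that is mutual. If its peaks persist, it binds independently. If the partner protein disappears too, we restore its level and repeat the ChIP before claiming a recruitment role.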